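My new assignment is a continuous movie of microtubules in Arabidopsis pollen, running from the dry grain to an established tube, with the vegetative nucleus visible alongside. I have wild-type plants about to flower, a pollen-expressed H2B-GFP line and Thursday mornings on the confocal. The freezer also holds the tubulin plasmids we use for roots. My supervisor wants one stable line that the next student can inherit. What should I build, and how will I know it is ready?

I should build LAT52::mCherry-MBD, putting the fluorophore on the N-terminus of the MAP4 microtubule-binding domain, because that labels both grains and tubes. Adapting our root plasmids is tempting, but tagged tubulin would mostly fill the grain with featureless signal and cost me the start of the movie. Even a pollen tubulin under its own promoter in its own mutant behaves that way, and a stronger promoter is unlikely to help. EB1 fusions won't rescue me either.

First I'll trace the domain's source, as the pollen version was described as coming from Arabidopsis while the usual one is mammalian. Then I'll clone into pCAMBIA1300 and transform wild type. I can cross in H2B-GFP for the nucleus. With a red partner, I would use mEGFP-MBD.

Among the transformants I want moderate fluorescence, with filaments in hydrated grains and in tubes. I'll make those lines homozygous.

Success has been uneven across labs, so I need my own validation. I'll immunostain wild-type grains and tubes for β-tubulin and reject any line that looks more bundled. Germination, tube growth rate and fertility should all match wild type, though that cannot replace staining, since tubes grow nearly normally without microtubules. About 15 minutes in 1.5 μM oryzalin should erase the filaments.

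For the movie, I'll start acquiring on dry grains in a humid dish, then add germination medium containing 0.5% agarose. Haze before wetting is fine. Within a minute or two I expect faint filaments around the vegetative nucleus and sperm cells, and later a central cage. They should enter the tube at roughly 6.5 μm of length. After that I'll look for long shank bundles, short subapical microtubules and an almost bare tip.

I should warn my successor that MBD may prefer certain microtubules or slightly change their dynamics. For tubes only, mScarlet-TUB4 or mScarlet-TUB9 would give a second opinion.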